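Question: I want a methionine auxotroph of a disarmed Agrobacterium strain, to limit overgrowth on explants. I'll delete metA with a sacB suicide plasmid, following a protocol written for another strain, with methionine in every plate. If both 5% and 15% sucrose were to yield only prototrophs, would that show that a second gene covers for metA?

Best answer: Both treatments come after the same unverified event, the entry of a short-lived donor into the genome. When a procedure is moved to a new host and its first step fails, every variation on the later steps fails alike. Here you could end up hunting for a redundant enzyme in cells whose metA was never touched.

Suicide donors can work well in one Agrobacterium strain and give no crossovers in the next, and nobody knows why. Look for integrants by junction PCR. Without them, harsher counterselection and bigger screens have nothing to find.

In that case, move your arms into a replicating pVS1 plasmid with sacB and a red chromoprotein on its backbone. Between the arms, place an FRT-flanked cassette encoding spectinomycin resistance and GFP. Experience with this design is limited, and comes from T-DNA removal. Select transformants, give them a night in antibiotic-free broth, and spread them on M9 with methionine, spectinomycin and 10% sucrose. Restreak colonies that are green without any red, verify by PCR from outside the arms, and excise the cassette with Flp before scoring growth without methionine.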